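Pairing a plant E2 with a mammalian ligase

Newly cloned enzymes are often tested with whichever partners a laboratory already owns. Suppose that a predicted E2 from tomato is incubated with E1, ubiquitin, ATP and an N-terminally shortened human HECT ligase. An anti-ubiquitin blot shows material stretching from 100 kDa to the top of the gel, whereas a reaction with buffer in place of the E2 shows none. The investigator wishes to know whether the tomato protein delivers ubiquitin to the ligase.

The buffer control removes the E2's physical presence along with its catalytic activity, and cannot say which was needed. The distinction matters because truncated GST-HUWE1 can form E2-dependent polyubiquitin with a variant incapable of carrying ubiquitin. This behavior is sparsely documented, unexplained and not established for other HECT ligases. Each pairing should be checked as follows.

First, demonstrate charging in the absence of ligase and partner proteins. Combine 2.5 µM E2 with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium-containing buffer. After no more than ten minutes at room temperature, run reduced and nonreduced portions. A thioester lies about 8.5 kDa above the E2 in the nonreduced portion only. It proves loading, but not delivery.

Second, replace the catalytic cysteine with alanine, since serine can still be loaded. Purify this protein by the wild-type procedure and verify that it is folded and cannot be charged.

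Third, assay equal concentrations of both forms with the ligase, include omissions of E1, E2, ligase and ATP, and probe reduced samples for ubiquitin. The mutant is the decisive control and takes precedence over additional omissions on a crowded gel.

Fourth, where possible, repeat the comparison with a compatible RING ligase, which depends on the E2 to perform the chemistry.

Transfer is inferred when the thioester forms and the smear requires the cysteine. A smear with both forms leaves wild-type activity undecided. In that event, reduce the time or concentrations, use full-length ligase, or monitor discharge of isolated, charged E2 onto the ligase with no E1 present.

Members of the Ubc13/UBE2N family need further care. Measure their charging without the variant partner, which can deplete the thioester band, but perform ligase assays both with and without it. Their products may be limited to monoubiquitinated protein or free chains, so inspect the whole blot before concluding that they are inactive.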